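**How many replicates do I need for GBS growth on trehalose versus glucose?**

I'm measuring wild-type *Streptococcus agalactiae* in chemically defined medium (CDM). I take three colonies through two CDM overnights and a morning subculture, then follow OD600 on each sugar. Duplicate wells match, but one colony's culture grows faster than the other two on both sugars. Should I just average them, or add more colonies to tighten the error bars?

Change the preculture before adding replicates. In CDM, cells with mutations in *fabT*, which encodes the fatty acid synthesis repressor, can become a sizeable part of a culture within one to three overnights. Your three lines may now differ genetically, and averaging more lines prepared that way would not remove the bias.

To investigate the fast culture, sequence its *fabT*, regrow it in Todd Hewitt (TH), and test it again. An advantage that persists points to mutation, whereas physiological adjustment should fade. Then repeat the comparison as follows.

1. **Do every overnight in TH.** This is the change that matters most. Pick three or more colonies from TH agar and grow each for one night.
2. Dilute into new TH, harvest around OD600 0.4, and set aside a pellet as your genetic baseline.
3. Wash the cells twice with CDM lacking sugar. Seed trehalose and glucose wells at around 0.05, along with sugar-free wells to show background growth.
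4. Treat the first one or two doublings as settling time. Fit the subsequent straight section of log OD, and give lag as its own number.
5. Only if there is no straight section, add a same-day CDM preculture of two or three doublings. Track exposure by adding up log2(final OD/starting OD) for each CDM stage. Going from 0.05 to 0.8 costs four generations, while an overnight and subculture can add ten or more.
6. Amplify and Sanger sequence *fabT* from the baseline and each condition's final population, without picking colonies. Look for double peaks, or overlapping sequence after a frameshift. Estimate the mutant fraction from peak heights as mutant/(mutant + wild type). Individual variants below about 15–20% may be invisible.

The evidence covers only one strain background in a low-potassium glucose CDM. The effect on sugar comparisons is unmeasured, and adding lipids is an untested fix. You can check your own combination by sequencing triplicates after passages one and three in both TH and CDM.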